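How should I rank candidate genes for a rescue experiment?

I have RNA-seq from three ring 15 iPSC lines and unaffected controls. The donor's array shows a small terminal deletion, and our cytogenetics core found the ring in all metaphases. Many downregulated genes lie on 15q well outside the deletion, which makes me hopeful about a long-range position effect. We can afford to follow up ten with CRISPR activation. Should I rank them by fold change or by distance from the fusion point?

Before ranking anything, find out whether those genes still have two copies. Rings break and rejoin as iPSCs divide, and one that has lost a large segment can still be scored as a ring in every cell. Your apparent position effect could be a deletion acquired after the donor was sampled.

Get DNA from the harvests you sequenced and run a SNP copy-number array on all three lines. If none was saved, collect fresh DNA and RNA together, because a later passage cannot certify an earlier one.

For each segment, calculate C = 2 × 2^L from its log2 ratio L, allowing for the noise and compression seen in regions of known copy number. A corrected L of −0.4 means about 1.5 copies, or loss in roughly half the cells. Set aside any line with two copies but no heterozygosity along chromosome 15, since that indicates replacement of the ring by a duplicated normal homologue.

Then rank genes by the reduction remaining after you account for measured dosage, favouring those in confirmed two-copy segments across your lines.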